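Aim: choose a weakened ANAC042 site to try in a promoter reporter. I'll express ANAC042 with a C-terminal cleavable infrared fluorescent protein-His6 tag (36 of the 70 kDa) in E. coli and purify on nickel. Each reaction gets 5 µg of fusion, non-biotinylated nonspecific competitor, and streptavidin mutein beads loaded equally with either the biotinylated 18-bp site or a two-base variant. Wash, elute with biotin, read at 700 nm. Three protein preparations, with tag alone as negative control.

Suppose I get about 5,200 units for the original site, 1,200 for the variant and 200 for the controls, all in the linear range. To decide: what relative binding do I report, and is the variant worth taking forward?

Let's follow the protein from the bacteria to the reader. Nickel collects anything carrying the C-terminal His6, so we get full-length fusion and perhaps some tag-bearing fragments. Fragments without the DNA-binding domain wash away like the tag control, while fusion lacking its biliverdin chromophore binds but stays dark. Both DNAs receive the same preparation, so these losses scale both signals alike. Biotin then releases the DNA with its bound protein, and two internal base changes should not affect that recovery.

We might worry that a tag making up half the fusion obstructs binding. However, the NAC DNA-binding domain is N-terminal, with the rest of the protein separating it from the tag, and the original site gives 26 times the control signal. To mislead us, the tag would have to create a fivefold preference between nearly identical DNAs while showing little binding itself. That is unlikely, and cleaving it would remove our readout.

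Next we have binding and washing. Our 5 µg is about 70 pmol, or roughly micromolar in a typical small reaction, so the original site could be near saturation, which would compress the difference. Washing could widen it if the variant complex dissociates faster. These effects prevent us from calling the result a ratio of dissociation constants, but neither undermines the choice, since saturation would mean that the variant is weaker than it looks, and faster dissociation is itself a sign of weakened binding.

Subtracting background gives us 1,000 over 5,000, so we report that the variant retains about 20% of the original site's binding under these assay conditions, a fivefold reduction, with the spread across the three preparations. We should take it forward as a weakened site with residual binding, and let the reporter tell us how much that changes promoter activity.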